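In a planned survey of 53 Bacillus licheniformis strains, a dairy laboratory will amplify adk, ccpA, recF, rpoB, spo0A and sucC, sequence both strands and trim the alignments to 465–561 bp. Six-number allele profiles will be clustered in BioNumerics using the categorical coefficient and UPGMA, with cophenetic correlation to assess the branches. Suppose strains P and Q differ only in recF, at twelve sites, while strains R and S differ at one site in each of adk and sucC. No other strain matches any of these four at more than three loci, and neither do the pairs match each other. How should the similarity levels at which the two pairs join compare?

Your clustering sees only whether allele numbers match, so the question is whether any step between the DNA and the profile changes the number of mismatched loci.

Amplification and sequencing could introduce a false base, which matters most for R and S because each of their differences rests on one site. However, a polymerase error is normally a small minority of a directly sequenced PCR product, and reading both strands exposes most miscalls. Trimming could remove a variable site near an end, but the differences you describe are presumably within the trimmed regions used to assign alleles. Neither step gives a reason to expect different counts.

Allele numbering also discards the extent of divergence, so twelve changes in recF count the same as one. A nucleotide tree would indeed put R and S closer together, with two differences against twelve. That does not upset the categorical result, and the weighting is deliberate: twelve changes in one gene can arrive in a single recombination event, whereas changes in two separate genes usually require two events.

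Finally, UPGMA averaging could shift a joining level if another strain clustered with one member of a pair first. That would require a match at four or more loci even to tie with R and S. Your other matches are at most three of six, or 50%, and no average of those can be higher, so both pairs join directly.

P and Q should join at 83.3% similarity (five of six loci), and R and S at 66.7% (four of six). P and Q therefore join about 17 percentage points higher despite having more nucleotide differences, and each pair connects to the rest of the tree at 50% or less. Cophenetic correlation describes the fit of the tree without altering those levels.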